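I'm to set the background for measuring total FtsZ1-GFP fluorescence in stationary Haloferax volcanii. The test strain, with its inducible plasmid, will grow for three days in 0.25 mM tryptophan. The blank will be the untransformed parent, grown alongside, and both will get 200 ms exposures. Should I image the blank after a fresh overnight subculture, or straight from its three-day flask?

An old culture serving as zero makes me pause, since a gene that is merely repressed can build up product over days. Uninduced cells carrying this plasmid do so in stationary phase, forming several small spots about a tenth as bright as induced foci. They need around 12 hours of regrowth to lose them, and subtracting their signal would remove real fluorescence.

But leakage requires a gene to leak from, and my blank is the untransformed parent. It cannot make GFP at any age. Whatever light it gives is the cellular background that I want to subtract, and subculturing would only put it in a different growth phase from my sample.

I'll take it straight from the three-day flask, image both strains identically, and subtract its mean cellular intensity as usual.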